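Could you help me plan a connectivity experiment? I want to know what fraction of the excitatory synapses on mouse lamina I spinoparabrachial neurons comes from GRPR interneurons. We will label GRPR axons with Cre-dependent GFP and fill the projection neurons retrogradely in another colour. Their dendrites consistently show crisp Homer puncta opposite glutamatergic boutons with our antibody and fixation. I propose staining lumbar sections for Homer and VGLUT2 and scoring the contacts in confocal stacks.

Homer suits this experiment. It becomes a concern when you count synapses received by dorsal horn GRPR neurons, because many of those stain very weakly and are likely to be overlooked. Your GRPR cells supply the axons. The Homer you will score lies across the cleft, in projection neurons that stain clearly under your conditions, so the standard approach applies.

1. Label the GRPR axons and the projection neurons as planned, allowing time for both labels to fill the processes.
2. Perfuse and section the lumbar cord using your established protocol. Horizontal sections are convenient because lamina I dendrites spread largely in that plane.
3. Immunostain for Homer and VGLUT2, choosing fluorophores that separate cleanly from the two cell labels.
4. Choose well-filled projection neurons without viewing GFP, so that you do not favour cells surrounded by GRPR axons. Collect high-resolution stacks through their dendrites, scanning the channels sequentially.
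5. Trace each dendrite and mark its Homer puncta with GFP and VGLUT2 hidden. Use individual optical sections to confirm that each punctum belongs to the filled cell.
6. Reveal the presynaptic channels. Score a GRPR input wherever a bouton containing both GFP and VGLUT2 directly faces a marked punctum. An axon that merely crosses the dendrite does not qualify.
7. For each neuron, divide the number of puncta with a GRPR partner by the total number marked. Record dendritic length too if you want input density.
8. Summarise the cells from each mouse, and treat animals as your independent replicates.

Keep your Homer antibody and run the experiment as you proposed.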